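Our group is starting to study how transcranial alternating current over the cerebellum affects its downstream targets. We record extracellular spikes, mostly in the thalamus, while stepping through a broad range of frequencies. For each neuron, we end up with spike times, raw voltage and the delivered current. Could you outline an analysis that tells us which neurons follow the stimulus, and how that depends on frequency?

Build the analysis to detect neurons with two preferred phases as well as one. The cerebellum's folds probably let each half-cycle recruit a different Purkinje population, so downstream spikes often cluster half a cycle apart. The usual phase-locking value can then approach zero, particularly where stimulation is most effective.

1. Clean the voltage by subtracting a moving, cycle-averaged artifact template. Compare spike shapes across phases, since leftover harmonics or spikes missed at both current extremes can imitate two peaks.
2. Inspect a phase histogram for each neuron at each frequency, because its shape can switch.
3. Always calculate both PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))| from the N spike phases. This is the essential step, because doubling superimposes opposite clusters.
4. Accept a response when the higher score clears 4.2/√N, a cautious threshold that leaves room for multiple frequencies. Vary it to check your conclusions.
5. Label accepted responses bimodal when PLV2 exceeds PLV1, and graph both scores and the bimodal fraction against frequency.

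The evidence comes from anesthetized rats, so let your own histograms show where this happens in your preparation.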